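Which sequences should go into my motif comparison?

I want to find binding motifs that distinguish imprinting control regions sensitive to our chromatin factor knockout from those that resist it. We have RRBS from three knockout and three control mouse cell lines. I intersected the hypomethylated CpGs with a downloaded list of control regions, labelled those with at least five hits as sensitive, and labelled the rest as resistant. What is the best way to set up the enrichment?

Best answer: Rebuild those labels before searching for motifs. Downloaded intervals can split or truncate an imprinted region, leaving almost all its sequenced CpGs outside. A sensitive locus then lands in your resistant group, and you also extract incomplete sequence. Few hits do not demonstrate resistance.

Display all CpGs with at least 20 reads in every line across each locus, its internal gaps and 1–2 kb on either side. Bridge gaps where controls are about half methylated and knockouts are severely depleted. Follow adjoining runs with that replicated pattern outward, stopping when the pattern or coverage ends. Leave other edges alone.

Within these fixed limits, average 100 × methylated reads / total reads over every qualifying CpG. Classify by that score, check that controls remain near 50%, and exclude loci still lacking data. Then compare motifs between groups, reporting results under both coordinate sets.

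These limits do not map the functional element, and the correction has been documented at few loci. Confirm any changed label in independent lines before building a motif story on it.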